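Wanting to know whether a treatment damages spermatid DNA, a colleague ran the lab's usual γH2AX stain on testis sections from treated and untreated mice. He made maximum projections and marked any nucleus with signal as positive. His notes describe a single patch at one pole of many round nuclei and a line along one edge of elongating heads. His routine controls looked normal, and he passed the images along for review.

A patch at one pole and a line along the head are just where the developing acrosome would lie. Anti-γH2AX may cross-react there, and a projection would make that signal look nuclear. Position alone proves nothing, however. The cross-reaction has not been established, and other laboratories find no such staining in round spermatids, so he must look for overlap himself.

Routine controls will not help. Leaving out the primary removes wanted and unwanted binding together, and a bright sex body confirms only that the real target is recognized. He should proceed as follows.

1. Repeat the γH2AX and DAPI stain with peanut agglutinin, at around 5 µg/mL, to show acrosomes. Guard against bleed-through with widely spaced fluorophores, sequential capture and singly stained sections.
2. Replace projections with confocal planes about 0.3 µm apart, viewed individually and orthogonally.
3. Go through all stages of untreated testis, noting where γH2AX copies the shape of the granule, cap or ridge.
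4. For those stages alone, score the DAPI volume left after removing a dilated acrosome mask. Base the dilation on measured blur, which is worse along the optical axis. Score the full nucleus everywhere else.
5. Accept round cells as positive only when a focus lies in the scored volume. Begin at double the nucleoplasmic background across two planes and adjust against irradiated and untreated samples. Mark unresolved cells unscorable.
6. For elongating heads, take mean intensity minus background in that volume and compare identical steps. True γH2AX is expected at approximately steps 9–12, so positivity alone does not imply injury.
7. If masks were used, tabulate each mouse before masking, after masking and with extra margin. State how much volume and how many cells each group lost.

He should treat a difference seen only without masking as possibly acrosomal, and verify any other with an independent antibody plus TUNEL or comet.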